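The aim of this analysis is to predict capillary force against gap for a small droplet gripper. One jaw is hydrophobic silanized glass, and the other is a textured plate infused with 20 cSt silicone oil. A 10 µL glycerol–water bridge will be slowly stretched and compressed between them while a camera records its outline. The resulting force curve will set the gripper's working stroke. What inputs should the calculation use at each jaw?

The natural first choice is to give the glass its dry advancing and receding angles, or one fixed angle on the grounds that oil will lubricate it. Both underestimate its range. Oil travels along the bridge to the glass, whose angle then spans more than it does between oil-free plates and changes steadily with the gap, without plateaus. The glass contact line barely moves, while the infused end does most of the sliding at a nearly constant angle.

We will therefore take the boundary conditions from the assembled bridge, with oil present.

1. Level the jaws, calibrate the image scale and keep both contact lines in view.
2. Cycle slowly through the intended stroke several times, recording the gap h.
3. In each frame, extract the contact angle θ through the liquid and the contact radius r, separately for each jaw.
4. Plot all four quantities against h, keeping stretching and compression apart. Retain the full glass curves, and report their extremes as the observed range for that stroke.
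5. Fit the outline to obtain its total curvature κ at the jaw. Calculate the inside-minus-outside pressure as Δp = γκ, where γ is the surface tension.
6. Estimate the attractive force as F = 2πrγ sin θ − πr²Δp, using θ, r and Δp from the same jaw and frame. Measure γ on liquid that has contacted the oil, since an oil cloak may lower it.
7. Repeat on fresh spots and carry the scatter into the force curve.

The wider angle range does not bring large force swings, so we will not scale up a dry force curve to match it. Tracking both ends captures their unequal response, although nobody has yet compared its predictions with those from dry angles. We will check the calculated curve against a force sensor and choose the stroke from the gaps where the required holding force is confirmed.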